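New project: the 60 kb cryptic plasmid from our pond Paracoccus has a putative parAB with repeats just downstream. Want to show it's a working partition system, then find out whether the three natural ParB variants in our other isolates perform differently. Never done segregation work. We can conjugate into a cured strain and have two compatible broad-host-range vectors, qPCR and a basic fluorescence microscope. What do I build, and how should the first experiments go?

Clone parAB with its promoter (about 300 bp upstream) and all the repeats into an unstable, low-copy vector, and ask whether it improves retention in your cured strain.

First measure loss of both empty vectors, because many broad-host-range plasmids are too stable to show a benefit. If both persist, build a minireplicon from the cryptic plasmid's rep region, an oriT and a resistance marker. Then compare:

- The empty vector and the complete cassette, to establish stabilization.
- In-frame parA and parB deletions, to show that each protein is needed.
- The cassette without repeats, to test the candidate parS.

Grow three transconjugants of each with selection, wash, then dilute 1:1,000 into plain medium whenever they reach saturation, giving about ten generations per passage. At 0, 20, 40 and 60 generations, plate nonselectively and patch 100 colonies onto antibiotic. Check by qPCR that the cassette hasn't simply raised copy number.

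Next, swap each parB variant into the same cassette and compare loss per generation side by side. Sequence each isolate's parA and repeats first, since a variant may work only with its own partners. If those differ, test the native cassettes too.

Keeping the genes beside their centromere can hide defects in mini-F, and might here. If the variants look alike, supply each parAB from a separate low-copy vector to a repeats-only test plasmid, selecting only for the supplier. Tune expression until your original parAB fully stabilizes it, then compare variants at that level. Report both layouts, since this ranks variants without estimating natural loss.

Use the second vector to complement the deletions, keeping expression low because excess ParB can destabilize the plasmid. Save microscopy for later, when a functional fluorescent ParB fusion can show whether foci are regularly positioned.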